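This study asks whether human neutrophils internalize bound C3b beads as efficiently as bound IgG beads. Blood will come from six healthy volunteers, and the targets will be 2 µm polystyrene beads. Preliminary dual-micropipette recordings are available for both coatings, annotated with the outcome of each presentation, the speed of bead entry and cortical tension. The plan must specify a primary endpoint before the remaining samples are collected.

The primary endpoint will be the fraction of cell-associated bead fluorescence protected from external quenching after free mixing. Micropipette recordings will contribute mechanical descriptions only. Delivered beads can be engulfed readily with either coating even when C3b performs worse in suspension, so presentation outcomes could falsely suggest equivalence.

Beads will receive a covalent Atto647 oligonucleotide label, FITC as an unquenched marker of association, and matched densities of IgG or C3b. Unopsonized beads will serve as controls. A pilot titration will select a density below the uptake plateau, since saturation obscures differences.

Approximately ten beads per cell will be shaken in serum-free medium for 15 minutes at 37°C. Samples will be placed on ice and divided between buffer and complementary oligonucleotide bearing BlackBerry Quencher at a final 1 µM. Both portions will be fixed after ten minutes on ice.

Neutrophils and free beads will be acquired together by flow cytometry and gated separately. We define r as quenched divided by unquenched free-bead fluorescence, expected to be near zero. Q and U are the quenched and unquenched background-subtracted Atto647 means of the entire neutrophil gate. The endpoint is (Q/U − r)/(1 − r), assuming brightness is unaffected by internalization. We will report the IgG minus C3b difference for each volunteer. The percentage of fluorescent cells will not determine rank, because cells with one internal bead remain positive regardless of their external load.

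Confocal microscopy will verify bead location. Separately, cells will settle for 30 minutes on density-matched coverslips, and reflection interference contrast images will be scored for adhesion and for spreading, retaining nonresponders.

Any direct comparison with pipette data will use the same bead size, temperature, antibody source and isolation procedure. Disagreement will not be treated as proof that forced contact is responsible or as a general correction factor. Conclusions will not be extended to bacteria, which may supply additional stimuli.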